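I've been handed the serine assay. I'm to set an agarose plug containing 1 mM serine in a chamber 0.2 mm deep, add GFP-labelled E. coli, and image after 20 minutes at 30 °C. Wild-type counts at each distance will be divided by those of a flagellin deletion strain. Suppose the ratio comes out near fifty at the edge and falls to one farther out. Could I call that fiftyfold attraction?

What am I assuming about the denominator? That a population with no propulsion gets everywhere I pour it, right up to a surface that was there first. But incoming liquid can leave a still layer against a surface. Whatever moves actively crosses it, while passive particles have to wait for diffusion.

My deletion strain is the passive particle, with D around 0.2 µm²/s. Taking 50 µm purely for illustration, w²/(2D) gives nearly two hours, against seconds for the wild type. At 20 minutes I could be dividing by almost nothing, and would get a huge ratio even if the wild type ignored serine.

So I couldn't claim fiftyfold, or any attraction, from that ratio. Non-swimmers can leave an essentially empty band beside a plug, probably because of such a layer, and my baseline has to swim without responding.

I'll run wild type against buffer-only plugs, and a swimming mutant lacking the serine receptor against serine plugs. That means about four plugs each, imaged on opposite sides at 20 minutes. I'll count in 10 µm bands from the gel boundary, divide each profile by its distant plateau, and calculate enrichment against those two controls.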